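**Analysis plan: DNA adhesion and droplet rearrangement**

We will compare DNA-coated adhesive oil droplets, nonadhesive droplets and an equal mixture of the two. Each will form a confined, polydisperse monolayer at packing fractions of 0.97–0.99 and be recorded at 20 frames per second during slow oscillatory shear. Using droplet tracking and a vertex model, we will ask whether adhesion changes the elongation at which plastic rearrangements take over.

We will calibrate the model's neighbor-exchange cutoff before interpreting any mismatch as adhesion. Princen's rule, which requires junctions to touch, captures the packing trend of yielding but misses its values. Even nonadhesive droplets seem to exchange earlier, although neither unquantified snapshots nor an indirect fit can settle that.

1. **Packing.** We will measure packing fraction φ and droplets per unit area ρ in every movie, following the mixture across cycles because it compacts. Yield elongation rises with φ along nearly the same curve for all three types, so comparisons will be made at matched φ.

2. **Yielding.** From quasistatic tracks, we will plot the reversible fraction, meaning the share of shear carried by shape change, against elongation along the shear direction. Yield is the 0.5 crossing. We will accept the curve if, with measured velocities, it reproduces observed shapes.

3. **Calibration.** We will fit α in ℓ = α√((1−φ)/ρ) to the yield elongations, with ℓ measured between junction centers. We expect about 4, compared with the classical 2. The fit may soak up other model errors, and whether it transfers to separate data remains open.

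4. **Simulation range.** Runs will stay below ℓ√ρ = 0.3, where failures begin. That requires φ above roughly 0.98 for classical α and a calculated 0.995 for doubled α. Comparisons outside the usable range will be reported as extrapolations.

5. **Direct check.** For a few dozen exchanges, we will measure last-frame flat contact length relative to junction width. We will repeat at a much higher frame rate, then at slower flow, to locate the onset of rapid collapse. Friction or an instability might collapse contacts early, or junctions might simply meet between frames.

If collapse precedes touching, we will take the junction center distance at onset as the physical threshold for that speed. If touching comes first at our working speed, we will retain Princen's criterion and report α solely as a model calibration.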